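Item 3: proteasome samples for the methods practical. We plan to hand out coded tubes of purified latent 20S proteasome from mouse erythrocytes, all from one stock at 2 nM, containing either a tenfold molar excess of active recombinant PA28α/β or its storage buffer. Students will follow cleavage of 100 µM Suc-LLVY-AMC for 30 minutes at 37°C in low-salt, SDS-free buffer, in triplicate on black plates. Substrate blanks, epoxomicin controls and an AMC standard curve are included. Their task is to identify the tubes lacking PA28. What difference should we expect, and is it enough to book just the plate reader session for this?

Latent 20S cleaves Suc-LLVY-AMC slowly because its entry gate is mostly closed, and PA28 opens that gate. With 2 nM proteasome and 20 nM active PA28, substantial complex formation is expected. The exercise would fail only if something else opened the control proteasomes or suppressed the activated ones.

SDS would open the gate independently, but it is absent. Low salt can permit some spontaneous activation, yet it also favors PA28 binding, and a latent preparation is unlikely to approach full activity in 30 minutes. Any activation from storage or handling is shared because all tubes come from one stock. Erythrocytes contain their own regulators, but significant activator carryover is inconsistent with purified, latent enzyme.

The PA28 storage buffer may contribute glycerol or salt that changes the rate, and the comparison tubes receive that same buffer. Solvent from the substrate is likewise common to both. Recombinant PA28 could bring a contaminating peptidase, whose activity would be exposed by its persistence in the epoxomicin controls.

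Black plastic reduces stray light but can also adsorb dilute protein, changing absolute rates and perhaps the size of the stimulation. The added PA28 would, if anything, protect against such loss, so adsorption is unlikely to erase the contrast. Warming to 37°C may bend the first few minutes of each trace, but it affects both groups alike.

The substrate contributes background fluorescence, which the blanks remove, and it can be depleted. Even an illustrative turnover of five molecules per second at 2 nM consumes only 18 µM of the 100 µM in 30 minutes, leaving a usable early slope that the AMC curve converts to a rate.

Tubes lacking PA28 should thus give shallow slopes, with the PA28 tubes at least severalfold faster and plausibly tenfold or more. The exact factor depends on the preparation, but it should far exceed student pipetting scatter across triplicates. Booking only the plate reader session is enough.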